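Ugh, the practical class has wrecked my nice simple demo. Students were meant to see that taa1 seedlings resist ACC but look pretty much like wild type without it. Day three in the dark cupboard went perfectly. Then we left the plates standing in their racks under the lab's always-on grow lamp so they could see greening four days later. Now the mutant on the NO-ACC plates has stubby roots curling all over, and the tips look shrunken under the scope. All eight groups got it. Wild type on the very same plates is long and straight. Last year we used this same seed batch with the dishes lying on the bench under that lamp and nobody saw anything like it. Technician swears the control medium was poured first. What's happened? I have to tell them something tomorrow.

Your students have probably uncovered a real, conditional taa1 phenotype. The mutant makes less auxin, which roots need to maintain their tips and follow gravity. Three dark days followed by four in constant light exposes that shortage, and on upright plates the roots can lose direction and their meristems degenerate. Flat plates, like last year's, give only somewhat shorter roots. Why these conditions matter is unknown. Stray ACC doesn't fit, because it would stunt wild type most.

1. Tomorrow, tell them that a mutant can look normal in one environment and defective in another, and that their day-three result stands.
2. To test this explanation, repeat with upright and flat plates, giving each either the same dark-to-light schedule or seven days under the lamp. Add an upright dark-to-light set with 10 to 50 nM NAA, since even partial rescue would support auxin shortage.
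3. For next year's demo, score on day three and keep the greening plates flat from sowing.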